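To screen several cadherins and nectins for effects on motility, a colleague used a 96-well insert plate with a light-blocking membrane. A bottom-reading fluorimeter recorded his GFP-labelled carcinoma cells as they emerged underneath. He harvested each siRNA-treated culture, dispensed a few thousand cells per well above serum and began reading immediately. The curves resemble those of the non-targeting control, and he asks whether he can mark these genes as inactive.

He cannot mark them yet. Continuous fluorescence has the same weakness as an endpoint count, because his controls entered the run dissociated and thinly scattered. Without junctions to hold them back, they may travel as fast as cells lacking a junction protein.

He should multiply the membrane area in cm² by 120,000 to get a starting cell number per well. The washed cells should then spend 12 hours on the membrane, with medium lacking serum, insulin and IGF1 in both compartments. Only then should he take a baseline reading, lower the insert plate into a receiver containing 10% serum and start recording. The baseline accounts for cells that crossed early. At a common time point, he should divide each knockdown's gain in fluorescence by the control's gain on that plate.

Support for this approach comes from NECTIN1 in melanoma, so it needs checking in his carcinoma line. Before calling any gene inactive, he should confirm that identically settled controls are alive and have α-catenin at their shared borders.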